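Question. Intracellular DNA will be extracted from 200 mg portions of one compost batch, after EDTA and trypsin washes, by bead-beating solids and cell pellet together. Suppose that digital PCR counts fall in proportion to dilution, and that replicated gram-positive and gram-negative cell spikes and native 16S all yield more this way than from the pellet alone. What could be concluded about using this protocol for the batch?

Model answer. Humic inhibition is the obvious worry, but the proportional dilutions argue against it.

More interesting is that the sample's particles are present when the cells break. Solids can cost more DNA than their attached cells supply, possibly by binding it or sheltering cells. In sediment this can push recovery below 1%, although laboratories report mixed results, so each matrix needs checking with whole-cell spikes.

For that loss to count against a protocol, however, the combined tube must yield less than the pellet alone. Here it yields more, for both cell types and for the native community, as tends to happen in compost. The necessary check is already in hand, and it supports the protocol for this batch. Keep the washes, and lyse solids and cells together as planned.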